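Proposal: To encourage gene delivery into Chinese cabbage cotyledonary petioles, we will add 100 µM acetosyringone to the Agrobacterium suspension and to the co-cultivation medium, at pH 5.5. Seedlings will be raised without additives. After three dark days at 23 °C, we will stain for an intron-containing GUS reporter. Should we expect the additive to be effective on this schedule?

Review: A helper introduced only with the bacteria can be too late if its job is to prepare the host. Tenoxicam is such a case in this crop. It improves later regeneration when given at 50 µM during germination, but not during co-cultivation, probably because plant defences must fall first.

That concern requires a target in the plant. Acetosyringone acts on Agrobacterium, switching on its DNA transfer machinery, and does so in cool, mildly acidic conditions like yours. Expect it to support delivery, although the gain depends on how much inducer the wounds already release. Add it to the suspension and co-cultivation plates as planned.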